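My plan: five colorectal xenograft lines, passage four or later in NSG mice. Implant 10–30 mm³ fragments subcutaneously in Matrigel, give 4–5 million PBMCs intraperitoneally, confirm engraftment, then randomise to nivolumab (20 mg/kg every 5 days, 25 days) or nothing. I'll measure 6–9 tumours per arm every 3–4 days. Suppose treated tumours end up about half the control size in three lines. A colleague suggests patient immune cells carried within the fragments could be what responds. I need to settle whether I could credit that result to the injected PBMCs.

Patient lymphocytes can survive in freshly implanted tumours, but by passage four they have been through repeated rounds of tumour expansion and subdivision with little human cytokine support. To halve growth in three lines, a functional population would have to persist in each tiny fragment and rival millions of freshly engrafted PBMCs. That is very unlikely. The exception, a passenger lymphoid outgrowth, is usually evident on routine histology or human CD45 staining.

The other materials offer little alternative explanation. Matrigel supplies growth factors and aids establishment, but does so in both arms. Nivolumab does not block mouse PD-1, and its IgG4 backbone has little killing activity. Only treated mice receive repeated injections, but that handling is unlikely to halve tumour size.

The result could reasonably be credited to nivolumab acting through the injected PBMCs. Staining a spare fragment from each line for human CD45 and CD3 would cheaply answer the colleague, and a nivolumab arm without PBMCs would provide formal confirmation. The claim should be PBMC-mediated inhibition, without implying tumour-antigen specificity, since unmatched donor T cells can also recognise the tumour's HLA.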